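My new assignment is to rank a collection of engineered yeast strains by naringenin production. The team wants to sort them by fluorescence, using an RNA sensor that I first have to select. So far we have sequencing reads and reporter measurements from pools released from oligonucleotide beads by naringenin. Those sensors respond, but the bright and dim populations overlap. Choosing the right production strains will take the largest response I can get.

I should run column SELEX from the original library beside our capture selection, then hunt through its late pools for outliers. Capture penalises aptamers that sequester their docking sequence, so our reads may underrate the very sensor this sort needs. Provided naringenin tolerates coupling, I'll clone rounds eight and ten and measure individual normalised minus/plus-ligand ratios, ignoring poor pool averages. About 900 clones gives 95% odds of seeing a one-in-300 hit. With little precedent, success isn't assured, so I'll test the best against our current sensor before ranking strains.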